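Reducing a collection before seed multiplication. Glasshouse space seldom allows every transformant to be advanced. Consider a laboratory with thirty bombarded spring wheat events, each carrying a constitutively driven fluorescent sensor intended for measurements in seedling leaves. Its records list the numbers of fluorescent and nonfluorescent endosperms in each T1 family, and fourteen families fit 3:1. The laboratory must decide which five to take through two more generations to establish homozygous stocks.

The shortlist should wait until seedlings have been scored. An event can segregate perfectly in endosperm while expressing in few embryos or none, whatever the reputation of its promoter. Endosperm counts run about a tenth too high on average, but the loss is concentrated in certain families, so a uniform correction cannot identify the ones that would waste two generations. The average itself rests on limited evidence and may not hold for another construct.

For each candidate, score the endosperm of individual grains, including dark ones, and germinate the corresponding embryo halves. Count grains positive in both tissues (a) and in endosperm alone (b), and rank the events by a/(a+b). When n positive endosperms all give positive seedlings, the failure rate is below about 3/n with 95% confidence, so about 60 are needed to support a limit of 5%.

Advance five independent events with close agreement, preferring those whose seedlings also fit 3:1 (chi-square no greater than 3.84). Choose parents by leaf fluorescence, and confirm it in their offspring before bulking seed.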